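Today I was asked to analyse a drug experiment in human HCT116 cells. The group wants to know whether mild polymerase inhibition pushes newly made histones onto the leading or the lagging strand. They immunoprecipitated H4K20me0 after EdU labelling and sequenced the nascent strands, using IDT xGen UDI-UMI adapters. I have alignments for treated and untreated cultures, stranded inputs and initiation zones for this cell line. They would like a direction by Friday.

The whole answer is a sign, so the adapters matter most. With xGen UDI-UMI, SCAR-seq reportedly returns the strand complementary to the nascent one, and moving to human cells won't change library chemistry. Taking F and R as forward and reverse read 1 signal, I must multiply the customary score by −1 and use **(R − F)/(R + F)**. Otherwise I'd send the new histones to the wrong side of the fork. I'll first make sure no upstream step has done this already.

On that scale, positive values right of initiation zones and negative values to the left put H4K20me0 on the leading strand.

Still, the inversion is thinly documented, and comparing an unknown drug effect with fork directionality can't test it. I'll request an H4K20me2 library from MCM2-2A mouse cells, made with the same adapters and analysed with the same strand handling. It should be strongly leading, and if it's mirrored, I have the orientation wrong. Until I've seen it, Friday's answer is provisional.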